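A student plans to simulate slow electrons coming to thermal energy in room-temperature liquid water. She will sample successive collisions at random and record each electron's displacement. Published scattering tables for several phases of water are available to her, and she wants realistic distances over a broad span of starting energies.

1. Which elastic inputs should she try first?

She should take liquid-derived mean free paths and their associated angular distributions. Amorphous-ice values give distances exceeding radiolysis estimates.

2. Why not rescale the ice values?

A constant that matches radiolysis still misfits low and high energies.

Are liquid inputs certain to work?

No. Agreement with radiolysis is partial, and results differ between labs.

3. How should she decide?

She should change only the elastic set, checking each against photoinjection distances, radiolysis distances and high-energy ranges. If ice overshoots and liquid improves agreement, she should choose liquid.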